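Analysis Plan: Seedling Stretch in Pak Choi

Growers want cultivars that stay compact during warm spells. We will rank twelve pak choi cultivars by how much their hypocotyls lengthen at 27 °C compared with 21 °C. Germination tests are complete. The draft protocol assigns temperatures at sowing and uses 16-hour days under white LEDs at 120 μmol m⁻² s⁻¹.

Ranking will wait until intensity, warming schedule and photoperiod have been piloted together, because the draft lighting could make every cultivar look insensitive. Without long nights, Columbia Arabidopsis warmed from germination responds strongly near 10 μmol m⁻² s⁻¹ but barely at 100. Four cool days beforehand, or short days, can permit a strong response in bright light. Genotype order can also flip: *cry1* photoreceptor mutants exceed wild type's percent response in the weak regime but trail it in dim light or after cool pre-growth.

That evidence is limited and may not extend to pak choi. We will therefore test three cultivars at 10, 40 and 120, in 8-hour and 16-hour days, applying four days of temperature treatment either immediately or after four days at 21 °C.

The full ranking will use the clearly responsive regime closest to nursery practice, with at least 30 seedlings per group in three independent sowings. We will report mean lengths and 100 × (warm length − cool length)/cool length. Conclusions will apply only to that regime.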